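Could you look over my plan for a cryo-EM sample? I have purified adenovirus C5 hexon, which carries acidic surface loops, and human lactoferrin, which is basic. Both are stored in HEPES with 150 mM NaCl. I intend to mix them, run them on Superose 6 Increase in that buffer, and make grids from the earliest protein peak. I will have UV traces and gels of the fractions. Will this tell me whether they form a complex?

That run would miss it. This pair binds largely by charge attraction, which salt weakens. It survives gel filtration at 5 mM NaCl but largely separates at just 10 mM, so a moderate reduction won't help.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Mix with lactoferrin in twofold molar excess, leave for five minutes on ice, check for precipitation, and run in the same buffer. Don't top up from undialyzed stock, because 3% by volume nearly doubles the NaCl. Run the mixture at your usual salt too, with each protein alone in both buffers.

Look for lactoferrin in the hexon fractions by SDS-PAGE. A missing lactoferrin peak proves nothing, since the free protein sticks to the resin at low salt. Look for it in a high-salt wash, then re-equilibrate.

Confirm binding without resin by native mass spectrometry in about 6 mM ammonium acetate. That excludes a pure column artifact, though it doesn't establish specificity or physiological relevance. Make your grids from the 5 mM fractions that contain both proteins.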